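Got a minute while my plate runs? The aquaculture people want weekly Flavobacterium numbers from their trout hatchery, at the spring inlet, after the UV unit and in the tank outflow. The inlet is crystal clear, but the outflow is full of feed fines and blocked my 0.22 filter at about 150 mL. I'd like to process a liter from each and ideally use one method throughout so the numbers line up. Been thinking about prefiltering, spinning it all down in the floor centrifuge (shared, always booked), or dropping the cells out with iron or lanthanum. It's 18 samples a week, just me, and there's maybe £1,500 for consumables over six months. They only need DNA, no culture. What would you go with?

I'd use lanthanum flocculation for all three. It copes with feed fines, keeps particle-bound cells, and lets you process bottles in parallel. Prefiltering would discard attached Flavobacterium, and 18 liters a week is too much for a busy centrifuge.

Add 2 mL of 100 mM lanthanum chloride per liter, stir fast for a minute and gently for 20, then settle for an hour. Siphon off the top and spin the remainder in 50 mL tubes at 4,000 × g for 15 minutes on a benchtop. Dissolve the floc in EDTA at pH 8, pellet the cells and extract with an inhibitor removal step.

You have about £3.20 per sample for roughly 470 samples. You'll only need about 35 g of the heptahydrate, so price extraction and qPCR first, as branded soil kits alone could break the budget.

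Trial all three waters, not autoclaved, with a Flavobacterium spike, since capture varies by species. Run them with and without 20 mM sodium bicarbonate (1.68 g/L), added before the lanthanum. It can greatly improve capture in tap water, probably by supplying alkalinity, though your waters may not need it. Then keep a process control in every bottle and a weekly blank, because one method doesn't guarantee equal recovery. If lanthanum disappoints, try ferric chloride at 5 to 10 mg Fe/L, which is cheaper but needs closer pH control.

Do warn the hatchery that qPCR counts UV-killed cells, so the post-UV numbers may barely drop even when the unit is working.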